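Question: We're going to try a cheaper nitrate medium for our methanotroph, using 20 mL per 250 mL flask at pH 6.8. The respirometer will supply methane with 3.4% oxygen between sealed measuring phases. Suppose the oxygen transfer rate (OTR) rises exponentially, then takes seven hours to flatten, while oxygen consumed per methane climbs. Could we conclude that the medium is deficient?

Best answer: That reading assumes that a physical supply limit would appear abruptly. But one of your inputs comes from a very lean reserve, and a reserve that falls as it is used delivers less and less readily. A gradual slowdown can then arise with nothing else missing.

In your flasks, headspace oxygen drops while the valves are shut and slides further as the culture grows. That probably helps round the curve, perhaps together with the cells' oxygen affinity. Oxygen limitation also raises oxygen use per methane, from roughly 1.5 towards 2. Nitrate exhaustion can give both signs too, so you could reject a perfectly good medium.

At this oxygen level, an hours-long shoulder is expected even with ample nutrients. To tell the explanations apart, run 5, 10 and 20 mL fills, and add a 20 mL flask with doubled nitrate. Transfer limitation should make larger fills slow earlier and plateau lower, with extra nitrate changing nothing. Blame nitrate only if adding it moves the bend.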